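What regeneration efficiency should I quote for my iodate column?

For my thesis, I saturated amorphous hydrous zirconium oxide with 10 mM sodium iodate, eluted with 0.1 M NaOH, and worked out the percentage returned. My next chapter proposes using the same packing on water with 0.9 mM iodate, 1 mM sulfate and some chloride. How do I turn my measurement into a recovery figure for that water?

Measure it again on fresh packing loaded with that water, at its own pH and with the sulfate included. Strip with 0.1 M NaOH and divide the amount released by the amount bound. Repeat with acid reconditioning, quoting the first cycle separately because it may be lower.

Expect smaller uptake but almost total recovery. Strong, pure iodate leaves an unstrippable residue that mostly disappears with weaker feed containing sulfate, perhaps because sulfate takes those sites too. Your existing loss is therefore no constant of the packing, whether expressed in percent or mmol/g.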